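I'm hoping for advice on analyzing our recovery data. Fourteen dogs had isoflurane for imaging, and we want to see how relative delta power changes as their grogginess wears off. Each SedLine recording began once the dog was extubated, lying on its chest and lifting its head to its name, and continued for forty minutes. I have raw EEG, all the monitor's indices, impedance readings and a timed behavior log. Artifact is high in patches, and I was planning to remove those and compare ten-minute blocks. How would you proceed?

Your plan is sound. The thing I look for in canine anesthesia data is any period deep enough to produce heavy suppression. SedLine may count that almost flat signal as artifact, and deleting it makes the animal seem lighter than it was. Your recordings started when the dogs were already holding themselves upright and responding to their names, well past any anesthetic burst suppression. You can treat the flagged patches as ordinary contamination.

First, synchronize the EEG, indices and behavior log, taking the start of recording as time zero. Split the signal into short, equal epochs and assign them to your four blocks.

Second, write down an artifact threshold and a minimum amount of usable signal per block before you examine delta power. Apply both to every dog.

Third, remove epochs over the threshold and any with unacceptable impedance. Expect many to coincide with shivering, licking or attempts to stand. Look through what remains for eye movements and slow lead sway, because these can inflate delta power without being flagged. This cleaning will make the greatest difference to your answer.

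Fourth, calculate relative delta power for each retained epoch as 100 × delta power / total power. Keep the bands fixed, for example 0.5 to 4 Hz for delta and 0.5 to 30 Hz for the total. Watch the muscle activity index, since muscle signal can add to the total and lower the ratio.

Fifth, take one summary value per dog per block, plot the individual time courses, and compare blocks with a model that accounts for repeated measurements on each dog.

Finally, tabulate the minutes removed from each block. Dogs often move more as they recover, so the later estimates may rest on less data. Repeat the comparison with a stricter threshold to see whether the trend holds.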